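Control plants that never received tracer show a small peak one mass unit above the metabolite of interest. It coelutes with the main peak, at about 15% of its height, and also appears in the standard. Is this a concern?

No, that is almost certainly the normal M+1 isotope peak. About 1.1% of natural carbon is carbon-13, so a fraction of the molecules in any sample are one mass unit heavier. They coelute with the main peak and show up in standards and untreated plants alike, just as you describe.

As a quick check, multiply the number of carbons in the ion by 1.1%. A peak at 15% fits roughly 13 or 14 carbons. Count any derivatizing groups too, and if you use silylation, allow about another 5% for each silicon. An isotope pattern calculator will give you the exact expectation from the ion's formula. It would only be worth investigating if the prediction were far from 15%, or if the ratio in your control plants differed clearly from the standard, which would suggest an overlapping ion.

You do need to correct for it when measuring tracer incorporation. Integrate peak areas for the unlabeled ion and each heavier form over the same retention window, then run them through a natural abundance correction program such as IsoCor or IsoCorrectoR, entering the formula and tracer purity. This is better than subtracting a flat 15%, because labeled molecules have their own isotope peaks and the pattern shifts as labeling rises. Your controls should come out close to zero enrichment afterward, which is a handy test of the settings.

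Include three or more unlabeled controls in each batch, since their scatter sets your detection limit. About three standard deviations above their mean is a reasonable threshold for real incorporation. Keep the main peak within the detector's linear range, because saturation inflates the ratio and can mimic labeling. If you expect very weak incorporation, a tracer that adds two or more mass units will move your signal to where the natural background is much lower.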